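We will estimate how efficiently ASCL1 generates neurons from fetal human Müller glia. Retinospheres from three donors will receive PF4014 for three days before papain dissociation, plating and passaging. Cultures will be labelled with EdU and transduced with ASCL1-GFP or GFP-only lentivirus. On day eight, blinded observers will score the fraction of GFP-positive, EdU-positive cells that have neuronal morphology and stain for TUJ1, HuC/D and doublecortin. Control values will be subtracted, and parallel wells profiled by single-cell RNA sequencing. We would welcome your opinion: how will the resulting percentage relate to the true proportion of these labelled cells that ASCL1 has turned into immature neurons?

Let's start with what could wrongly enter our numerator. Doublecortin isn't perfectly specific, and some glia or progenitors might express it. But to be counted, such a cell would also need TUJ1, HuC/D and neuronal shape. To inflate our result, ASCL1 would have to produce that whole combination in many unconverted cells, and by then we have good grounds for calling them immature neurons.

Next, we ask whether neurons could come from somewhere else, since fetal tissue contains progenitors. PF4014 blocks Notch signalling and pushes those progenitors to differentiate before plating, passaging depletes existing neurons, and EdU excludes cells that were already postmitotic. Any remaining spontaneous neurogenesis appears in the GFP-only wells and is subtracted, with little distortion if that background is low.

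Finally, what do we miss? Requiring every feature excludes cells that have yet to extend neurites, and bipolar-like or photoreceptor-like cells with little HuC/D. That would matter if those fates dominated, but early neurons commonly share these markers, and our sequencing would expose a large missed population.

We should therefore expect the corrected percentage to be a reasonable, probably somewhat conservative, estimate of conversion among GFP-positive, EdU-positive cells at day eight. Doublecortin is unlikely to inflate it appreciably.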